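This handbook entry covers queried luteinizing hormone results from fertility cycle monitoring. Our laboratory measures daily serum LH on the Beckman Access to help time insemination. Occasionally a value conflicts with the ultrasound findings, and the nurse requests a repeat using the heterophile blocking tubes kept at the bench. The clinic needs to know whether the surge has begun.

1. Send untreated serum for Roche Cobas testing first, because blocking tubes can falsely raise Access LH.
2. If you use a tube, measure both portions on both analyzers. Most sera barely shift, but some climb 2- to 40-fold on Access alone, mimicking a surge.
3. Never report such a climb as corrected LH, because the tube probably caused it.
4. Include several interference-free controls, since the effect is sporadic and poorly documented in adults.
5. Follow up disagreement between untreated results, because blocking cannot exclude interference.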